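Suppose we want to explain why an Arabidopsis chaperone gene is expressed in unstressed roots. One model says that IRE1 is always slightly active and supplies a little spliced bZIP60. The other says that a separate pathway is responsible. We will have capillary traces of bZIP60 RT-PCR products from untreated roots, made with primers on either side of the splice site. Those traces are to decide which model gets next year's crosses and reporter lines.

Run genomic DNA and a no-template reaction beside the root samples, and let a small peak support the first model only if it clearly beats the genomic DNA signal. The reason is that a faint product of spliced size turns up in this assay without any splicing. Plants lacking both IRE1 genes give it, and so does DNA that never went through reverse transcription. Taken at face value, your traces would favor the IRE1 model whether it was right or wrong, and you would spend a year building on that.

So amplify several replicates of fresh genomic DNA, at the same unspliced template input as the roots, with the same cycling and in the same capillary run. A peak in the no-template reaction means cleaning up and starting again. Otherwise, draw a line at, say, three standard deviations above the genomic DNA mean.

Now make your choice. If the uncorrected root signals clear that line, you have basal splicing, and the IRE1 crosses are worth making. If they fall below it, write "not detected above background," and do not commit the year to IRE1 on these traces.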